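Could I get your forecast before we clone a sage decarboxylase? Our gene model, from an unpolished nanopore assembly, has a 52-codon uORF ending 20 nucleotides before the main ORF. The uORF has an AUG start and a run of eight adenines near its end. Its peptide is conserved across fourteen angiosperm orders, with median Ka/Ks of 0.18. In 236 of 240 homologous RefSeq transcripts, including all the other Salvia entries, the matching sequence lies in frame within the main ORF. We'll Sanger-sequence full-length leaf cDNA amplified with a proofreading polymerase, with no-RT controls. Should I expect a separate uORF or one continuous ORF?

The conservation is the best argument for a real uORF, since plants do have conserved peptide uORFs, notably upstream of S-adenosylmethionine decarboxylase. But a Ka/Ks of 0.18 only says that the sequence is under selection as protein. The amino terminus of an enzyme would give the same signal, and in 236 of 240 homologues that is where this sequence sits. An ancient regulatory uORF should appear as a separate unit in most of them.

Could your sage have split the gene recently? It is possible, but every other Salvia entry is continuous, and a new stop would leave enzyme production dependent on leaky scanning or reinitiation, with a conserved segment lost. The four exceptions offer little support, as that many could easily be sequence or annotation errors. RefSeq models do borrow from one another, but annotation alone would hardly create an uninterrupted frame across so many genomes.

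That leaves the eight adenines. Nanopore reads estimate homopolymer length imperfectly, often coming up short, and an unpolished assembly can retain the error. A missing base there would shift the frame, produce a stop shortly afterwards and make the next methionine look like the main start. Your spacing fits this nicely. The 52 codons plus 20 nucleotides put the two starts 176 nucleotides apart, and restoring one adenine gives 177, exactly 59 codons.

I also considered whether slippage accumulating during reverse transcription and PCR could obscure the answer. A run of eight or nine adenines may give a faint shadow in the downstream trace, even with proofreading, but the dominant length should remain readable. Your no-RT controls already cover amplification from genomic DNA.

Expect one continuous ORF, most likely with nine adenines where the assembly shows eight, and a protein about 59 residues longer at its amino terminus than the current model. I would put the odds of continuity at better than twenty to one. Go ahead with the cDNA sequencing as you have described it.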